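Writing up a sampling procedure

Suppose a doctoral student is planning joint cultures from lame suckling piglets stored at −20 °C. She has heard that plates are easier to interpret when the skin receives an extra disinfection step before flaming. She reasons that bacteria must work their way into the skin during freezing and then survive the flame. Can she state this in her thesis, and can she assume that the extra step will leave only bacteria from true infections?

She can state the effect firmly. In thawed piglets up to four weeks old, about two thirds of joint swabs are mixed after flaming alone, and about half that proportion when 70% alcohol precedes the flame.

Her explanation needs more cautious wording. Removal of skin contaminants that survive flaming is the likely reason for the benefit, but it is unproven, and more practised technique could contribute. The idea that freezing helps bacteria enter the skin is only a possibility.

She cannot assume that whatever remains represents infection. Nearly a third of cultures stay mixed, and more than half of normal-looking joints yield bacteria. Nor can she dismiss that growth as contamination, since some could be early infection.

Her procedure does not depend on settling the mechanism. She should apply 70% alcohol, flame for 2–4 seconds, incise with a sterile blade and swab the synovial membrane. In the thesis, she should offer surviving skin organisms as a probable explanation and base each diagnosis on lesions combined with the purity and abundance of growth.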